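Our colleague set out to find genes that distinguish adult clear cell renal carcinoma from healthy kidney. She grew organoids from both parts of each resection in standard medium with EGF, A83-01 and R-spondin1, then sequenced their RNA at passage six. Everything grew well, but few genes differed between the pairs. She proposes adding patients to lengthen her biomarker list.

Rederive the tumour cultures with EGF but without A83-01 and R-spondin1 before recruiting anyone. Those two support normal kidney and are generally dispensable for the carcinoma, so she may be comparing normal cells with normal cells, which more patients cannot fix. Fading VHL mutations or 3p loss in the existing cultures would support that explanation.

She should confirm the recipe by removing factors singly from tumour and healthy cultures side by side, choosing omissions that lower only healthy counts relative to complete medium. VHL status does not justify dropping EGF, which most such tumours still require.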